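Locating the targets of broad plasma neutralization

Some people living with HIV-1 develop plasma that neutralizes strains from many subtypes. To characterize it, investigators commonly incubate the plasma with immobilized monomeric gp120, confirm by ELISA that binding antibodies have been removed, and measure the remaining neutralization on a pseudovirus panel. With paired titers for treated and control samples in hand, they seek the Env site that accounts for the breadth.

Test the N332 supersite directly, whatever adsorption shows. Use both single and double glycan knockouts, since neighboring glycans can substitute for one another, and compare each ID50 with that of the parental pseudovirus. Consistent losses in four or more backgrounds, ideally of different subtypes, indicate dependence even when depletion fails.

Excluding the site because activity survives adsorption can miss around half of N332-dependent broad plasmas, as a negative ELISA accounts only for antibodies that bind that preparation. The proportion is uncertain and may be negligible in some cohorts, so compare the two assays locally.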